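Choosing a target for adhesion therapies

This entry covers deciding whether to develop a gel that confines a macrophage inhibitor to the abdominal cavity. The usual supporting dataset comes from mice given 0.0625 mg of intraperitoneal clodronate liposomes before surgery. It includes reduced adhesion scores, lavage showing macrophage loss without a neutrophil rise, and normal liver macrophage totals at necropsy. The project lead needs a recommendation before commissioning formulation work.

1. Withhold approval on these data alone. This dose limits inflammation but still reaches the circulation and eliminates most Kupffer cells, so the gel could target the wrong site.
2. Obtain liver, omentum and lavage from treated and control animals at 24 hours, surgery and necropsy. Monocytes refill the liver, concealing early losses.
3. Count F4/80-high, CD11b-intermediate liver cells before examining TIM4. Newcomers initially lack it, so restored totals with a smaller positive share reveal turnover. Use fate mapping for lengthy experiments, because they can acquire it.
4. Separate omental macrophages by CD102 before comparing TIM4, which is concentrated in the positive subset. Evidence for omental loss is indirect, so check early counts yourself.
5. Return 100,000–200,000 purified congenic cavity macrophages eight days after dosing, before surgery, and see whether adhesions return. Locate the donor cells, because they can also enter the omentum.
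6. Recommend the gel if rescue and donor location support its target. Otherwise, record the benefit as following depletion in multiple tissues, with the responsible site unresolved.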